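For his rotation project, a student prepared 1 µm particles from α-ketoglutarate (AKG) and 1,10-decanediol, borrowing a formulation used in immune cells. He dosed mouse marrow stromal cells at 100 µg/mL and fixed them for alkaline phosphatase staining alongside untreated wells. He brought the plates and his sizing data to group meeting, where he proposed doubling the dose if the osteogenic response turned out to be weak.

Doubling the dose would probably make matters worse. Bone precursors readily take up these particles, and each extra AKG arrives with an extra decanediol. This formulation strongly represses alkaline phosphatase and increases cytokine expression in lipopolysaccharide-stimulated macrophages. Its usefulness in immune cells does not establish that bone cells tolerate it. Nor is his low maximum diol concentration, 100 ÷ 284 or about 0.35 mM, reassuring, because exposure inside cells may be higher.

The essential correction is to switch to 1,8-octanediol, which can turn inhibition into stimulation with little effect on macrophages. He should stir a 1:1 melt with AKG for 36 hours at 120 °C under vacuum, without catalyst. Afterward, he can improve potency by sonicating to reduce particle size or incorporating polyethylene glycol, although the latter would only partly relieve decanediol's suppression.

Support for this ranking is narrow, so he should titrate particles and free diol in his own cells. Success means more alkaline phosphatase and mineral than in untreated, diol-only and size-matched PLGA wells. He should also examine both resting and lipopolysaccharide-stimulated macrophages.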